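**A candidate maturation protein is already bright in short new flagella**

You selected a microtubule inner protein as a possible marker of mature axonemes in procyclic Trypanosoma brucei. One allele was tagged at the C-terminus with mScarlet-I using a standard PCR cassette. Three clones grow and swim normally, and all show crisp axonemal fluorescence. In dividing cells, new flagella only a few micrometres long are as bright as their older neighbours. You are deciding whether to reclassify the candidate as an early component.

Make an N-terminally tagged line that retains the native 3′ untranslated region (UTR) before you reclassify it. C-terminal tagging can remove a late protein's bias towards the old flagellum without moving it off the axoneme. The cassette replaces a UTR that may govern expression, and the tag may upset interactions that postpone loading.

Extra clones and extra cells share the same construct, so they cannot expose the fault. Normal motility is also weak reassurance, because most microtubule inner proteins can be lost individually without slowing the cell.

1. Use mScarlet-I again, so that both lines have the same fast maturation. Original mScarlet can make an early protein appear late.
2. Write down which UTR each construct replaces. N-terminal tagging usually changes the 5′ UTR and can have effects of its own.
3. Image both lines under matching conditions. Choose cells with two kinetoplasts and one nucleus, in which the posterior flagellum is new.
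4. Subtract background from each flagellum's signal and divide by its length. Then divide new by old. Draw no conclusions from barely detectable signals.
5. Plot the result against new flagellum length, keeping the lines apart.
6. If both lines stay near one, reclassification is supported. If only the N-terminal line favours the old flagellum, keep the protein as a likely late component.
7. Decide between conflicting lines in wild-type cells, by antibody staining or by electron microscopy if the protein forms a recognisable structure.
8. To explore the cause, make a C-terminal fusion that keeps the native 3′ UTR. Restored asymmetry implicates regulation, whereas continued equality points towards the tag itself.

This artefact rests on qualitative evidence from a single complex, so nobody knows how common it is, and your first line may prove right. Until the check is done, record only that the fusion enters growing flagella and that the timing of the native protein remains open.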